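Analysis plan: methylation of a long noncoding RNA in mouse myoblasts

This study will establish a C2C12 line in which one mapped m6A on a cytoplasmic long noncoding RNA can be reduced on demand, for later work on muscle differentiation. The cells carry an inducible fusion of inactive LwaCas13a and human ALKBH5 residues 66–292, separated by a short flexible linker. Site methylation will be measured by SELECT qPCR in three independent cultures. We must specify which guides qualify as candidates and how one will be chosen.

A guide will qualify only if its spacer pairs across the methylated adenosine. Adjacent placement, although suggested by ALKBH5's preference for single-stranded RNA, is likely to leave the site methylated with this construct. Distances that suit other Cas13 fusions will not be adopted.

With the adenosine defined as 0, candidate spacers will be the reverse complements of positions −14 to +13, −9 to +18 and −19 to +8, provided each is unique in the mouse transcriptome. Because the overlap rule rests on sparse evidence from human cells, one flanking guide on each side will test it here. Both are predicted to be inactive.

RNA will be collected about 24 hours after induction. For each culture, ΔCt will be the site's Ct minus that of an unmethylated position on the same RNA, and ΔΔCt will be the induced value minus the uninduced value. We will select the candidate with the greatest 2^(−ΔΔCt), indicating the greatest loss of methylation, provided it exceeds both the non-targeting control and the same guide with inactive H204A. Partial demethylation will be accepted.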